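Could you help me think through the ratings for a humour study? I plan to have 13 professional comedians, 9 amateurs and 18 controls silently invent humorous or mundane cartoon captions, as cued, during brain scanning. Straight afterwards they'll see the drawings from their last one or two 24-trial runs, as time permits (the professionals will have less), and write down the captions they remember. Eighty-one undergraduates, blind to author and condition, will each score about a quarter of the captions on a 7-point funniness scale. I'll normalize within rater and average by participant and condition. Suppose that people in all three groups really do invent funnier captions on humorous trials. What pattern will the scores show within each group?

I'll follow a caption from invention to score and ask what each step might do to it. Scanner noise and time pressure may make the jokes worse, but I'm already assuming that the humorous ones are funnier when invented. Silent generation leaves no record, so memory is the first real filter. People who recall few captions may retain their best, and the professionals will be recalling fewer, more recent trials. That could shift the group averages. Within a person, though, both conditions face the same delay and time limit. To erase the difference, memory would have to favour weak jokes or unusually funny mundane captions very strongly. Remembering the best jokes seems likelier, and that would widen the gap.

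Showing the drawings again and asking for written captions also gives people a chance to polish or reinvent them. Some may forget the cue and supply a joke for a mundane trial, which would narrow the difference. With recall straight after scanning, I'd expect such swaps to be occasional, whereas they would have to be pervasive to remove it. Polishing would probably favour the humorous captions.

Then I come to scoring. A funny drawing can lift even a dull caption, but that applies in both conditions, and the raters cannot see the cue. Giving each rater a quarter of the set yields about twenty ratings per caption. Normalizing across all of a rater's scores removes differences in generosity and scale use while preserving their ordering of captions, so the condition difference survives.

I therefore expect humorous captions to score higher than mundane ones within each of the three groups. Normalized means should generally be above zero for humorous trials and below zero for mundane trials, with the nine amateurs probably giving a less precise estimate. The size of each gap will describe the recalled captions, and it need not be largest in the professionals.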